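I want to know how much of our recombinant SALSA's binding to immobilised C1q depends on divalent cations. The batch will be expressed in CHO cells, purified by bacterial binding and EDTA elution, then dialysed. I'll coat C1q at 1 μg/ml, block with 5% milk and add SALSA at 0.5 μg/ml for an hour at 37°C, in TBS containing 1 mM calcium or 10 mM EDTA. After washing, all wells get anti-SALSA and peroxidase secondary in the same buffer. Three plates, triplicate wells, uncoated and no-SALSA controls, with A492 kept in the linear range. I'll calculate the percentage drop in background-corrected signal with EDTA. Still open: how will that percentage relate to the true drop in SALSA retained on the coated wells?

The percentage will track retained SALSA if each bound molecule gives the same signal after either treatment. EDTA could alter a calcium-dependent epitope or impair peroxidase, but it is washed out before all wells receive antibodies in one common buffer. Carryover should be negligible. Likewise, dialysis and dilution should leave the EDTA from purification far below the 1 mM calcium.

EDTA also reaches C1q and can remove its bound calcium. However, adsorption to polystyrene and the assembly of C1q's chains do not require calcium, so substantial coat loss is unlikely. Any resulting change in C1q's affinity is real cation dependence.

Milk supplies calcium and proteins that SALSA may bind. The calcium left in a blocking film cannot exhaust 10 mM EDTA, and binding to milk will appear in the blocked, uncoated wells. It would distort the result only if it rivalled the C1q signal.

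The percentage should therefore approximate the true drop in retained SALSA, given linear readings and subtraction of the matching background for each buffer. Using TBS with calcium for the common washes and antibody steps keeps detection equivalent. The result will not identify which partner needs the cation.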